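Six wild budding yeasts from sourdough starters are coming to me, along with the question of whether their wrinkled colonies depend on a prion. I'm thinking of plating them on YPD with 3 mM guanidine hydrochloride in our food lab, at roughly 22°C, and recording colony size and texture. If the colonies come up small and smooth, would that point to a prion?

Small colonies could simply be poisoned. In laboratory budding yeast on rich agar, this dose inhibits wild-type growth near 22°C but barely affects it at 30°C. Tolerance in wild isolates is unsettled, so I won't assume mine are spared.

The treatment needn't happen in the cool room. I'll passage each isolate at 30°C on YPD with and without 3 mM guanidine, beside a laboratory wild type. Then I'll replate treated and untreated lines on plain YPD in the food lab and pursue only those whose texture stays changed after treatment.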